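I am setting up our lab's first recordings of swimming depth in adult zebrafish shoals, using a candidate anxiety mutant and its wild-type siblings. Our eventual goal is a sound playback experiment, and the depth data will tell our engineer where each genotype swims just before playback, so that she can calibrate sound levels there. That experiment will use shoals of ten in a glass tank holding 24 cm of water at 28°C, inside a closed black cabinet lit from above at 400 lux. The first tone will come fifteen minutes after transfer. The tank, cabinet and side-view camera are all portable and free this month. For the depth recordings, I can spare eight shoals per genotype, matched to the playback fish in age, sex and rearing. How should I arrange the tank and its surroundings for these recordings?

The familiar way to record zebrafish depth is a novel tank test, with one fish in a small tank, often against a bright background, filmed for its first few minutes. That is designed to reveal anxiety differences. Here, though, I need to predict where shoals will be at one moment in one apparatus, and depth depends on lighting, surroundings, company and time since transfer.

Could I use an open bench with a white backdrop for easier tracking? That changes the brightness and lets the fish see movement in the room. An anxiety mutant might respond to those changes differently from its siblings, so I couldn't count on even the genotype difference carrying over. Since the real tank, cabinet and camera are free, I have no reason to accept that risk.

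Could the real cabinet mislead me? Prior exposure might alter behavior during playback, but these are separate, matched fish. A black background may make tracking harder, but 400 lux should be adequate, and depths can be scored by hand from still frames. The absence of tones doesn't matter, because the engineer needs positions before the first one.

So I would record in the playback tank itself, inside the closed black cabinet, lit from above at 400 lux, with 24 cm of water at 28°C and no added backdrop or backlight. I would transfer each shoal of ten as planned for playback, alternate genotypes with fresh water between shoals, and film from the side through minute fifteen. The engineer would get each genotype's depth distribution over the last two minutes, with variation shown across its eight shoals.

My one precaution is to stand the cabinet where playback will happen, with the speaker or a matching dummy in place and silent, since room vibration or an unfamiliar object could shift the fish.

I expect these depths to predict the pre-tone positions well, and I'm fairly confident of that, although I can't say whether the genotypes will still differ after fifteen minutes.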